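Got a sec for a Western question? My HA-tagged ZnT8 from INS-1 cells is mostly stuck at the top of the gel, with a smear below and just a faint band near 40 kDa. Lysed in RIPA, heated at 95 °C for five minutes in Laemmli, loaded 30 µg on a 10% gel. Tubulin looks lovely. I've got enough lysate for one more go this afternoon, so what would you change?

I'd skip the boil. ZnT8 is a multipass membrane protein, and these often aggregate at 95 °C and stick at the top of the gel, while soluble proteins like tubulin run perfectly.

Take lysate that hasn't been heated, add Laemmli to give 2% SDS with fresh DTT at 50 to 100 mM, and incubate at 37 °C for 15 to 30 minutes. If it's viscous, sonicate briefly first, since DNA can also hold protein in the wells. Spin at full speed for five minutes at room temperature and load the supernatant. The same 30 µg and 10% gel are fine.

If you can stretch to two lanes, leave the second sample at room temperature for 30 minutes. Any leftover boiled sample makes a handy comparison, and leaving the stacking gel on for transfer shows what's still stuck. You should see a stronger band near 40 kDa. One around 80 kDa wouldn't be alarming, as ZnT8 dimers can survive SDS.

If all your lysate has already been boiled, adding urea to 6 to 8 M without further heating is worth a try, though the aggregates often won't redissolve. Urea is also the fallback if unboiled samples still smear.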